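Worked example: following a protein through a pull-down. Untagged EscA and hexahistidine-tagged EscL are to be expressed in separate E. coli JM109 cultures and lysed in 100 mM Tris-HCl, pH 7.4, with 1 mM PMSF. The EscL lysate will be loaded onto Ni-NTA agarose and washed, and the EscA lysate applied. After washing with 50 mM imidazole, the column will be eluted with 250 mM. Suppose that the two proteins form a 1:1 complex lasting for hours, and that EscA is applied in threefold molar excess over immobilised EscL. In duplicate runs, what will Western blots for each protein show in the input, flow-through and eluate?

I'll count the immobilised EscL as one unit and follow three units of EscA. Each protein starts in its own lysate, and anything insoluble is left behind at clarification, so the inputs should be the cleared material actually loaded. Any EscL that fails to bind the resin leaves during loading and the first wash, before EscA arrives.

When EscA passes through, at most one unit can be captured by 1:1 binding. Given reasonable contact time and accessible EscL, the other two units emerge in the flow-through and early wash. A complex lasting hours will lose little during minutes of washing. The 50 mM imidazole could strip some EscL, carrying its partner with it, but most hexahistidine proteins largely withstand this, and a partial loss would only weaken both eluate bands. At 250 mM, imidazole displaces the tag and the pair leaves together.

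Could EscA instead reach the eluate by sticking to the resin or to protein generally? The lysis buffer has no added salt, which allows some background. To change the pattern, though, a substantial part of the excess would have to survive 50 mM imidazole and then come off at 250 mM. That is unlikely for an untagged protein without an unusual histidine cluster. A column loaded with lysate lacking EscL would measure this background, but the stipulated complex already accounts for co-elution.

In both runs, I expect EscA in its input and EscL in its own, with neither in the other's lysate. The flow-through from the EscA application will show strong EscA, roughly two-thirds of that applied, and little or no EscL. The eluate will show both, in approximately equimolar amounts, including up to a third of the applied EscA. Those fractions require correction for sample volumes, and the two eluate bands need not look equally intense because the antibodies differ.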